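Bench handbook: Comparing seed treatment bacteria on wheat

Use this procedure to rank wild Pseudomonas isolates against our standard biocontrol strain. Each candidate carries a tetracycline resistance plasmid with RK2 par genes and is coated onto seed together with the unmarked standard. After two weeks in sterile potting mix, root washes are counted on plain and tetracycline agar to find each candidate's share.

1. Grow each candidate alone on wheat without antibiotic until harvest. Some wild rhizobia shed par-stabilised plasmids, so check these isolates too.
2. Plate nonselectively and patch at least 100 colonies onto tetracycline. The resistant fraction is retention, r. Half retention can fake a threefold disadvantage.
3. If loss appears, identify sensitive colonies from mixtures by strain-specific PCR, because plating confuses plasmid-free candidates with the standard.
4. Failing that, approximate true counts by dividing resistant counts by r before subtracting from totals. Retention near 100% needs no correction.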